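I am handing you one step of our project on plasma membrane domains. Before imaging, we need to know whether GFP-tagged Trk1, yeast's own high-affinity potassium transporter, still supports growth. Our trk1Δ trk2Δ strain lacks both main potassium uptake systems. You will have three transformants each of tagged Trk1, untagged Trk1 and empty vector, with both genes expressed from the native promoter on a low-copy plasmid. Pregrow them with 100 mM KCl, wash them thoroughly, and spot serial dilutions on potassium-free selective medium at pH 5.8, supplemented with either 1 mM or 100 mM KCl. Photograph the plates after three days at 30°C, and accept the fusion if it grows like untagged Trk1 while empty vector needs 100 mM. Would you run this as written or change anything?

Suppose the fusion were dead, and consider how its spots might still grow on 1 mM KCl. The cells could carry potassium over from pregrowth, or the agar could contribute enough to make the plate richer than its label. Either would help the empty vector equally, since it gets the same loading, washing and medium. Your rule requires that strain to fail, so neither could produce a false acceptance.

Nonspecific uptake is covered in the same way. From what I know of this double mutant, it grows poorly at around 1 mM potassium and is rescued by high concentrations, and pH 5.8 is a reasonable setting for seeing that difference. The 100 mM plate also shows whether a failed spot simply contained few viable cells. A suppressor mutation could mimic rescue in one clone, but it is unlikely to give uniform growth down the dilutions in three independent transformants while sparing the controls.

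Could a badly impaired fusion pass through sheer abundance? That would worry me with a strong promoter on a multicopy plasmid, but you have the native promoter, low copy number and an untagged comparator in the same arrangement. A mild transport defect could still escape notice at 1 mM. However, you are asking whether the fusion supports growth, and that does not require identical transport kinetics.

The alternative these plates cannot exclude is that some GFP is clipped off and the released transporter does the work. Nothing stated points to that, and the construct would still be supporting growth. Whether the fluorescence faithfully reports membrane Trk1 belongs to the imaging stage, and need not hold up this step. Nor do I see a reason to expect failure from putting a foreign protein in the wrong membrane, since this is yeast's own transporter.

I would run it as written, and I am quite confident that it will be interpretable. If the tagged transformants match the untagged ones while empty vector needs 100 mM, accept the fusion and move on to imaging.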